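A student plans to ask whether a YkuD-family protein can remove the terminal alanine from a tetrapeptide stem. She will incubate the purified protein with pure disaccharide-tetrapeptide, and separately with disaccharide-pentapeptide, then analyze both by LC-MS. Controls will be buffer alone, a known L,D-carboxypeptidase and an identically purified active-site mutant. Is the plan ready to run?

A contaminating host enzyme is the familiar worry, but it would also show up in the active-site mutant preparation.

The design does infer a reaction from the balance of two compounds. That fails when the supposed product can enter the sample from another source. In cell extracts, for example, wall turnover supplies tripeptide made by periplasmic L,D-transpeptidases, so losing one of those mimics losing a cytoplasmic carboxypeptidase.

This student's tubes start with one pure substrate and receive nothing further. Tripeptide that appears must have formed there, and she is asking only what the protein can do.

She should run the assay as written and read the peaks as substrate and product. A positive result is conversion of tetrapeptide to tripeptide, as with the known enzyme, while pentapeptide stays intact and the buffer and mutant controls show no conversion.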